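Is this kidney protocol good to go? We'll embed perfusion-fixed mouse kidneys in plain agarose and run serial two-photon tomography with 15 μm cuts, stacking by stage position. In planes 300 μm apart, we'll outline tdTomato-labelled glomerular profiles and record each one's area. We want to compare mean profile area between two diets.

Best answer: Measuring a glomerulus twice isn't a risk, since your sampled planes are several glomerular diameters apart.

Building a stack over many cuts does invite another question, because small shifts in a common direction accumulate. These volumes can slide by a few hundred microns from end to end, probably under the blade's push, making upright structures seem tilted. People measuring angles through depth therefore embed fluorescent spheres spanning several sections and calculate each plane's offset from their centres.

For that error to matter, though, a measurement must compare positions in different planes. Each of your areas comes from a single image, and sliding an outline sideways leaves its area unchanged. Run it as written: use plain agarose, outline the profiles in your sampled planes, and compare the diets using one mean per mouse.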